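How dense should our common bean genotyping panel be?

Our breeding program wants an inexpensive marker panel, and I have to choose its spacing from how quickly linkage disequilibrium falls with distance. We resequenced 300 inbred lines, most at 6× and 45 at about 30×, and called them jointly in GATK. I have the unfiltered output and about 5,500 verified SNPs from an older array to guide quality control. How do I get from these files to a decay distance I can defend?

Sequencing calls arise from short reads aligned to a reference, whereas array markers are verified by probe-based assays. A true array SNP can therefore sit where your reads map ambiguously or favor one strand.

This matters because variant quality score recalibration (VQSR) learns from your annotations at the trusted sites. Feed it the whole array and any bad sites become examples to follow. A 99.9% tranche then sets its threshold low enough to keep nearly all of them. The false SNPs admitted alongside them shorten apparent linkage disequilibrium (LD), and you could pay for more markers than you need.

1. Select the array positions from your raw VCF, preserving their annotations.
2. Exclude any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Give this step the most care, reviewing the distributions and counting the markers left.
3. Supply only those markers as training and truth, with a Phred-scaled prior of 13 for roughly 95% confidence.
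4. Run VariantRecalibrator on the entire raw callset, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Apply it at 99.9%.
5. Build a benchmark from your 45 deep lines. Keep hard-filtered SNPs with no missing genotypes, a minor allele count of at least two and heterozygosity no higher than 20%.
6. Make two comparison sets, one by hard filtering alone and one by VQSR with the full array. Set aside SNPs common to all three sets, since they hide differences.
7. See which remainder best matches the benchmark's principal component clusters and LD decay. If yours looks noisy, try a stricter tranche.
8. Estimate decay from the complete chosen set, shared SNPs included, and base your spacing on that curve.

Do run the comparison, because the evidence for cleaning markers is sparse and indirect. If your lines are extremely divergent, or too few trusted markers survive, plain hard filtering is reasonable.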